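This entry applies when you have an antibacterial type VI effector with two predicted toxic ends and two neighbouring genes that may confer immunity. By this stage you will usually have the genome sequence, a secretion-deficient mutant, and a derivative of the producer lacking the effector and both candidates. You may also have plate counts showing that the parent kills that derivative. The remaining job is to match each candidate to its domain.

Plan to map the pairs in both the producer's species and a susceptible second species, using an attacker cleared of its other antibacterial effectors. Kin can survive a functional, delivered domain without its immunity gene, so they can hide an entire pair. Neither secretion assays nor catalytic mutants fix this. The evidence covers very few effectors, so check yours as follows.

1. Express each domain in the proposed prey, usually laboratory E. coli, because it too may be resistant. Add a periplasmic signal peptide to cell-wall enzymes so that they reach their substrate. Run the secretion domain alone as a control. This tests susceptibility only.

2. List the attacker's other effectors, ideally from wild-type and secretion-deficient secretomes. Some may be encoded far from the secretion genes.

3. Delete these and your effector, leaving immunity and structural genes. Foreign prey would otherwise die whichever candidate they carried. Use catalytic inactivation if deletion harms secretion.

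4. Confirm that Hcp is still secreted and that killing has fallen to the secretion-deficient level. Anything higher suggests an overlooked effector.

5. Introduce empty vector, full effector, or each single-toxin truncation with the complete secretion domain. Check export and restored killing by the full effector, and include a secretion-deficient control, so that faulty constructs are not mistaken for resistance.

6. Make four versions each of the foreign prey and locus-deleted kin, carrying empty vector, one candidate, the other, or both. These separate the genes' contributions.

7. Compete on agar for four hours at four attackers per prey, adjusting until full effector and empty vector clearly differ. Compare log counts within species, since growth and recovery vary between them.

8. Record a pair when just one candidate blocks a truncation. Expect prey sensitive to both domains to need both genes against the full effector. Killing of foreign prey alone means prey-dependent activity, while no killing calls for other species or conditions.

Skip the foreign panel if kin have already resolved both pairs.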